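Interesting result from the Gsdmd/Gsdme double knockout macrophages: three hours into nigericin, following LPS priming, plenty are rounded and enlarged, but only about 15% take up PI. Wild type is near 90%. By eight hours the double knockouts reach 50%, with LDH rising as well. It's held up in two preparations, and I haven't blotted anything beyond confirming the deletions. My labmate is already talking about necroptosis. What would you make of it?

My bet is apoptosis followed by secondary necrosis, with nigericin disguising the shape. It can swell GSDMD-deficient macrophages while their apoptotic caspases are active, probably through its own osmotic effects. This varies between labs, so check it in your double knockouts. Without GSDMD, caspase-1 and ASC-recruited caspase-8 still activate caspase-3, and losing GSDME delays the subsequent lysis without preventing it. The cells may also have shrunk and blebbed before you looked, or be dying slowly from ionophore toxicity. Necroptosis comes last, because active caspase-8 normally suppresses it.

1. Film nigericin and 5 mM ATP side by side from addition, every five minutes for eight hours, with PI and a caspase-3/7 reporter. Reporter signal clearly before PI entry would support secondary necrosis. Use wild type as your timing reference, since pyroptotic cells also turn positive. Shrinkage and fragmentation only with ATP would suggest nigericin causes the swelling. Ignore transient ATP blebbing.
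2. In parallel, for both triggers, pretreat for 30 minutes with 20 µM Q-VD-OPh, 1 to 10 µM MCC950 or 3 µM GSK'872. Protection by Q-VD-OPh implicates caspases, and protection by GSK'872 implicates RIPK3. Death despite MCC950, and in unprimed cells, suggests toxicity, so lower the dose or switch triggers.
3. Blot for cleaved caspases 3 and 8 and phospho-MLKL at one, three and eight hours, including the floating cells.

Avoid zVAD as your test inhibitor, since it can induce necroptosis in LPS-treated macrophages. That does make LPS plus zVAD a handy positive control for the blot. I'd pursue your labmate's idea if you see both phospho-MLKL and rescue by RIPK3 inhibition.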